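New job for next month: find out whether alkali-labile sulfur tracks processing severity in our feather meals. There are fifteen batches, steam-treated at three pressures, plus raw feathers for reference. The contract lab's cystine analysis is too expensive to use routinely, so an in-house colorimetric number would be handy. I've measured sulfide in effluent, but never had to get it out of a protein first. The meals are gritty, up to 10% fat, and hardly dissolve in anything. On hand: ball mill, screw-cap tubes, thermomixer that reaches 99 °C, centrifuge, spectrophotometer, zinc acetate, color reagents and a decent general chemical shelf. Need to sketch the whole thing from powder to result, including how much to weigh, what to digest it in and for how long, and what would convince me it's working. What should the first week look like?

I'll use hot alkali with zinc as the trap, skipping ascorbate, which isn't needed and can lower the yield. The number should fall with severity, since steaming destroys cystine, partly by forming lanthionine.

1. On Monday, I'll mill raw feathers and one meal per pressure, defat twice with hexane in the hood and air dry, recording fat and moisture losses.
2. Tuesday is the time course. I'll shake 10 mg in 1 mL of 1 M NaOH containing 40 mM zinc acetate and 0.12 M SDS (to keep protein dissolved) at 95 °C for 0.5, 1, 2 and 4 hours. I'll also try 0.2 M trisodium phosphate as the alkali, which can be more repeatable but may not dissolve keratin. After cooling, I'll vortex, immediately dilute 20 µL of suspension in 1 mL of water, spin and wash twice. Pellets get developed, capped, in 2 mL for 20 minutes, spun and read at 670 nm.
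3. On Wednesday, I'll take the better alkali at its earliest plateau time and test 5, 10 and 20 mg alongside digested blanks, standards and spikes.
4. Thursday and Friday are for running everything in duplicate each day, reporting µmol per gram of dry, defatted meal.

I'll believe it if signal scales with mass, spikes recover 80 to 120%, days agree within about 10%, and pressure differences exceed batch scatter. Poor recovery would send me to acid diffusion into a separate zinc trap. Finally, I'll buy cystine analyses on six samples spanning the range and keep one meal as a permanent control.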